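Why can extra input fail to buy extra output? An electrode that gels a polymer around bacteria works through a dissolved go-between. If that is dilute, additional charge builds almost no gel, probably because the cells divert its active form.

In the growing fly wing, an oversupplied, constantly active receptor actually reduces a signal that it can generate in culture, probably by depriving a native receptor of their common partner. Both processes seem to lose an essential intermediary to a rival.

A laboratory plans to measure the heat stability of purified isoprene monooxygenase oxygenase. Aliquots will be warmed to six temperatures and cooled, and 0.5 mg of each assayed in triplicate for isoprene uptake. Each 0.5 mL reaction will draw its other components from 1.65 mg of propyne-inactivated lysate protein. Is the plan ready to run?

Here too, everything passes through intermediaries in limited supply, namely the lysate's partner proteins. The rival, corresponding to the bacteria or the added receptor, is surplus oxygenase, which probably occupies partners without forming working complexes. Even the unheated sample could read near zero, leaving no stability curve to interpret.

The dose must therefore be settled first. Too much oxygenase lowers the total rate, and the planned 0.3 mg per mg of lysate protein exceeds the 0.25 at which rescue can fail. Take 0.1 as a provisional centre, and test unheated enzyme at 0.04, 0.08, 0.17 and 0.33 mg. Subtract the lysate-only rate, then run the temperature series at a dose in the proportional range.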